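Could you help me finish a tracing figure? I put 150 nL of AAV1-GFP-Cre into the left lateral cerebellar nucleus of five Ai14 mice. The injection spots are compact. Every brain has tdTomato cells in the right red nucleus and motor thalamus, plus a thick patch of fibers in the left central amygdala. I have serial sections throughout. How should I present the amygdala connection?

Present it as unresolved for now. The central amygdala receives heavy input from the parabrachial nucleus, which surrounds the superior cerebellar peduncle. Virus can reach those neurons despite a compact spot, probably along that tract, and could have done so in all five mice.

1. Follow the left peduncle rostrally and examine the entire parabrachial nucleus, including its external lateral part. Check the neighboring cerebellar, vestibular, and cochlear nuclei too.
2. Image nuclear GFP in parabrachial cells, the injection core, and ventrolateral thalamus at identical settings. Core-like brightness suggests infection, while a weak thalamus-like signal fits synaptic transfer. This is only a rough guide, but tdTomato is bright either way.
3. Drop mice with substantial parabrachial infection or robust labeling of its outputs. Your thick amygdala patch may disqualify all five.
4. Repeat with less virus, aimed dorsally, accepting that you may miss real targets. Record any trace infection and see whether amygdala labeling follows it.
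5. Before claiming a direct projection, inject a retrograde tracer into the central amygdala and look for lateral nucleus somata.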